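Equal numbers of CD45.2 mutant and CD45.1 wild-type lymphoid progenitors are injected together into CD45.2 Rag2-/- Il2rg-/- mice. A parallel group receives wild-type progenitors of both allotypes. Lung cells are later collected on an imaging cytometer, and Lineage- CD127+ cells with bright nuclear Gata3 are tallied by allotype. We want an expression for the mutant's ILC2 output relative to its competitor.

The mutant shares CD45.2 with the recipient, so that channel collects cells from two sources. Let M be mutant-derived cells, W competitor-derived cells, and H the immature Gata3-high cells that this host's lungs can retain. The observed ratio is

R = (M + H)/W.

When M greatly exceeds H, the error is slight. When M is zero, R still equals H/W, and a total block looks partial. Averaging more mice does not remove H.

Host cells lack ST2 and CD25, so requiring both, within the RORγt- fraction, drives their contribution toward zero. Using primes for counts in this mature gate,

R′ = (M′ + H′)/W′ ≈ M′/W′.

Test that approximation in uninjected, equally conditioned hosts, where M is zero by design. They should show essentially no H′, while wild-type grafts fill the gate. They also reveal your own H, which cannot be borrowed from elsewhere: the evidence is sparse, and some labs detect none.

Finally, divide R′ by the corresponding ratio in the all-wild-type group, matched for conditioning and harvest day, to allow for unequal engraftment. CD45.2 cells outside the mature gate cannot be assigned without genotyping or a donor label.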